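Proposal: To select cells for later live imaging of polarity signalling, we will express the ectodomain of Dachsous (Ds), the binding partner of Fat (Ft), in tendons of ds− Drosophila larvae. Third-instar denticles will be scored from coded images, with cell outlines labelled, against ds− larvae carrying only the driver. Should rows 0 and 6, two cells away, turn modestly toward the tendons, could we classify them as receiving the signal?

Review: Observer bias is the obvious concern with a modest effect, but coding the images deals with that.

My concern is that a single manipulation both supplies an activity and imposes the conditions used to supply it. Those conditions can move a readout by themselves, and the activity then gets the credit. In bacterial genetics, a sugar added to switch on a replacement gene can restore a mutant's trait even when that gene is absent. Only giving the sugar to cells with an empty vector exposes the false rescue.

Here, making tendons overproduce a protein is comparable to adding the sugar, and Ds–Ft binding to the gene's function. Your comparison combines the two, so it could extend the responding territory too far and commit your imaging time to cells that receive nothing.

You could not yet classify those rows. Cells at that distance can depart from the mutant baseline even when there is no Ft to bind, and the cause remains unknown. Express the same construct in ft− larvae and compare them with ft− larvae carrying the driver alone, because the two mutants start from different patterns. For each row, calculate (ds− with transgene − ds− baseline) − (ft− with transgene − ft− baseline), with a confidence interval across larvae. Select distant cells only where a shift toward the source survives this subtraction and the cells between also respond.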